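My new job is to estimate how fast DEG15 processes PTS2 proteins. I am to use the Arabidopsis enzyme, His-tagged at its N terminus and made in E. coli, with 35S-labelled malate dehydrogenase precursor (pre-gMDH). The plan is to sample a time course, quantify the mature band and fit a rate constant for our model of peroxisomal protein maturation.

What would that constant describe? The literature has an unrelated protease cutting pre-gMDH at the proper site, and has this kind of DEG15 preparation leaving thiolase and citrate synthase precursors alone. I could get an excellent fit for an activity that does not belong in our model.

So I need an endpoint test first. I will give all three precursors 3 h or overnight at 30 °C with the batch, with inactive enzyme and with buffer, then compare them by SDS-PAGE.

If only pre-gMDH matures, I still can't call the enzyme nonspecific. Weak genuine activity and awkward substrates could produce that picture. I would rerun it beside non-denatured wild-type and deg15 knockout cotyledon extracts. Should only wild type handle the other two, my batch is deficient or short of a plant factor, and I would try a different source. Should wild type fail, or the knockout equal it, I couldn't judge the batch and would study processing in plants.

I will start time courses only after the batch gives three mature-sized products that my controls lack.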